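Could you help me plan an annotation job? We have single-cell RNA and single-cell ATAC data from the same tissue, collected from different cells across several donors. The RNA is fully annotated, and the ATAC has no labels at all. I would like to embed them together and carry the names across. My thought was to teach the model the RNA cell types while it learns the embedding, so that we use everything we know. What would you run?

I would bring in the names after the embedding is finished. Adding an RNA classification loss usually buys no transfer accuracy. For GLUE it tends to cost accuracy even on types common to both assays, and in many methods it makes unfamiliar ATAC populations harder to flag as uncertain.

First, run GLUE or bindSC with its default objective, supplying counts, peaks and prior peak–gene relationships. Next, fit a nearest-neighbor classifier on the embedded RNA cells, starting at k = 30, and predict the ATAC cells.

With your present data, stop there. You have no ATAC labels against which to detect harm, and neater RNA groups would tell you nothing about it.

Individual tissues and methods can depart from the trend, so revisit the idea if you obtain independent ATAC annotations. You would then add λ × RNA cross-entropy to the loss, keep λ = 0 as the control, and leave seeds and readout unchanged. Use separate donors for tuning and evaluation, and adopt the change only if mean recall over shared types rises by more than reruns fluctuate.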